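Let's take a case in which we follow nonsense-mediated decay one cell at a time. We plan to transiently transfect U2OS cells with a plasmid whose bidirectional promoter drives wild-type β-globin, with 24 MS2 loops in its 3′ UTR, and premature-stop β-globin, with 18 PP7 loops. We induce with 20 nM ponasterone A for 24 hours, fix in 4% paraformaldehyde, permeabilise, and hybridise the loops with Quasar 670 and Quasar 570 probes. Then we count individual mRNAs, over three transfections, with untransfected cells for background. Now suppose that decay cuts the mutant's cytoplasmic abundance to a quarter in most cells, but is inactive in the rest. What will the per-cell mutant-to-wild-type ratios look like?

We will see two groups of cells, a majority with cytoplasmic mutant-to-wild-type ratios around 0.25 and a minority around 1, each with some scatter from transcriptional bursts and counting noise. Because both mRNAs come from the same plasmid, differences in plasmid uptake and induction largely cancel within each cell.

We might wonder whether one side of the promoter fires more often, or whether 24 MS2 loops and 18 PP7 loops bias the counts. However, we count spots, so a dimmer molecule still scores as one, and both arrays bind enough probes to be readily detected. Any remaining difference in transcription or tag behaviour should apply much the same factor to every cell. If it favoured the wild type enough to multiply the ratios by 0.8, for instance, our groups would sit at 0.2 and 0.8, still fourfold apart. To mimic or hide this pattern, the bias would have to differ about fourfold between subsets of cells carrying the same construct, which we have no reason to expect. The cells without decay will stand out as the upper group.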